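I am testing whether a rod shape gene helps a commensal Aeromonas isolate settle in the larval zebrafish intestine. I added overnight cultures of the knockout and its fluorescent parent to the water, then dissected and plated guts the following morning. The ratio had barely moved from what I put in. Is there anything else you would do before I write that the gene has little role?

Repeat the competition with both strains growing exponentially, alongside your overnight pairing. Shape mutants sometimes look normal after growth stops, and starting them that way can hide a large disadvantage. This is not established in fish, so examine both preparations under the microscope.

Give equal viable doses for the same brief exposure. Divide each larva's knockout to parent ratio by the plated ratio of the mixture it received, and compare the logged values between preparations. Claim little role at that time point only if both preparations give indices near one.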